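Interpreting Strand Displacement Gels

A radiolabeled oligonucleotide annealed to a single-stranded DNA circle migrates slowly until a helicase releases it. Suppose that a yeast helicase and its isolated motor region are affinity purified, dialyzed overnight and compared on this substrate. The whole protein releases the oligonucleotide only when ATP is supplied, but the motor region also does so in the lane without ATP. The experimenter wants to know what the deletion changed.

The deletion may have changed how much nucleotide survives purification, which makes the whole protein an inadequate control. Limited evidence suggests that a motor region can retain enough to drive unwinding. Before invoking passive melting or a nuclease, compare the preparations' A260/A280 ratios. Expect about 0.6 for protein alone, with values near 1 suggesting nucleotide or nucleic acid. Continue dialysis until the ratio plateaus near 0.6, then repeat the gel using equal amounts of original and redialyzed protein, with and without ATP. Displacement that vanishes after dialysis and returns with ATP supports co-purified nucleotide.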